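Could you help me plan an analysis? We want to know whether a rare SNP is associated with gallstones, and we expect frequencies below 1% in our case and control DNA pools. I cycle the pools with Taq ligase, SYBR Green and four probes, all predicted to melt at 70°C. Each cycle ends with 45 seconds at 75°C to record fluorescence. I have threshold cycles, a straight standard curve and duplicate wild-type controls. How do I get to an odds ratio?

An odds ratio calculated now could be pulled towards one, because false signal may add apparent variant to both groups. In ligase chain reaction, the enzyme seems to keep joining probes during the read, even 5–10°C above their melting temperatures (Tms). Those products amplify, and ten unnecessary seconds can roughly triple your detection and quantification limits while the curve stays straight. I would rerun as follows.

1. Cut the read to the shortest your cycler handles reliably, trying 15–30 seconds. This is your priority. Start ligation at about 6 seconds at 54°C.
2. Shorten one probe on each strand to a Tm of 65–67°C, leaving its neighbour at 69–70°C. The product should melt at least 10°C higher.
3. Equalise the pools by amplifying the region to PCR plateau. Treat with exonuclease I and phosphatase, heat-inactivate, dilute 100- to 400-fold, and assemble the ligations on ice.
4. Find from a melt curve the hottest read that leaves the product double-stranded, and test one-degree changes.
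5. At each setting, run frequency standards and about 25 wild-type samples, since duplicates cannot establish scatter. Fit the threshold cycles as Ct = a + b × log10(frequency). With wild-type mean m and standard deviation s, calculate 10^((m − k × s − a)/b), using k = 3 for detection and 10 for quantification. Keep the setting with the lowest limits.
6. Test known genomic mixtures. Estimated against true log frequency should have a slope near one and an intercept near zero. Remeasure both limits whenever timing changes.

The mechanism is inferred and the evidence is narrow, so step 5 will tell you how much your SNP benefits. Do this before trying other enzymes. Then, if the case frequency p and control frequency q both exceed the quantification limit, the allelic odds ratio is p(1 − q)/[q(1 − p)]. Otherwise, genotype individuals.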